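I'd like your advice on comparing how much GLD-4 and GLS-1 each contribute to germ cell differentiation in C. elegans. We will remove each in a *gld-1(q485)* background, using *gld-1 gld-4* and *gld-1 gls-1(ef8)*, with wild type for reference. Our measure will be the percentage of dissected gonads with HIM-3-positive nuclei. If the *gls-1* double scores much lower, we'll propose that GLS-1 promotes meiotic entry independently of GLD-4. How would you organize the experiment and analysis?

I would first change the readout, because it behaves differently in the two strains you want to compare. HIM-3 staining works in *gld-1 gld-4*. In *gld-1(q485) gls-1(ef8)*, it is undetectable even though virtually every germ line enters meiosis. You could get a striking gap between the strains that says nothing about their ability to enter.

1. Grow both doubles and wild type together at 20°C, and dissect 24 hours after the mid-L4 stage. Include *gld-3 nos-3* as a no-entry control, and verify that it is negative for the meiotic markers.
2. Give every genotype the same panel: DAPI, phospho-specific anti-SUN-1 (pSUN-1) at 1:1000 and monoclonal anti-REC-8 at 1:20, with secondaries at 1:500. Tune the dilutions on wild type if needed.
3. Stain sibling gonads with anti-HIM-3 and anti-GLH-2, each at 1:200. GLH-2 tells you whether antibodies penetrated the tissue.
4. Code the slides and trace each gonad from its distal tip. Find the transition to lower nucleoplasmic REC-8 and crescent-shaped nuclei, accepting residual REC-8.
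5. Count a gonad as entered when that transition comes with a zone of pSUN-1-positive nuclei. Occasional positives on their own do not count.
6. Count it as blocked only if nucleoplasmic REC-8 continues throughout, with no meiotic morphology or marker staining. List gonads with conflicting signs as unresolved, and examine that genotype with another marker.
7. For each strain, divide the number entered by the number scored. Compare those proportions with confidence intervals, showing the unresolved counts beside them.

These scores establish entry and do not tell you whether axes are normal or meiosis finishes, so frame the comparison as one of meiotic entry. Present the HIM-3 result separately, as an unexplained difference in staining. Propose a GLD-4-independent role for GLS-1 in entry only if the pSUN-1, REC-8 and shape scores themselves support it.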